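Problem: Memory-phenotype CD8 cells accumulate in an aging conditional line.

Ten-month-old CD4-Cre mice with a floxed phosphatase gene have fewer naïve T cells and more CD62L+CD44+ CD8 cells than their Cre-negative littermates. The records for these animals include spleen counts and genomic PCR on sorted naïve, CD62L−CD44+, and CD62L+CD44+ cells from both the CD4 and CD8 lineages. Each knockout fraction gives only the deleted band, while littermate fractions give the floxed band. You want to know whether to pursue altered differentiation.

Action: Go ahead and study these as mutant cells.

A gain in CD44-high cells can mislead when a few cells avoid Cre deletion and multiply into the space left by failing mutants. Such a population carries an intact floxed allele. Here, the accumulating subset was itself genotyped at the age of interest, along with the other subsets of both lineages, and it contains only the deleted allele. Escape therefore does not explain it.

Multiply each subset's fraction of live cells by the viable spleen count, and compare the absolute numbers with those of littermates. Report a loss of naïve cells and an accumulation of mutant memory-phenotype CD8 cells.

Altered differentiation is a reasonable hypothesis, as is homeostatic expansion of mutants in response to naïve cell loss. To investigate, give young mice BrdU for 14 days and follow the label through a 60-day chase. Also transfer dye-labeled naïve cells into Rag-deficient hosts, measuring homing on day 2 and division and CD44 expression on days 4 to 7.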